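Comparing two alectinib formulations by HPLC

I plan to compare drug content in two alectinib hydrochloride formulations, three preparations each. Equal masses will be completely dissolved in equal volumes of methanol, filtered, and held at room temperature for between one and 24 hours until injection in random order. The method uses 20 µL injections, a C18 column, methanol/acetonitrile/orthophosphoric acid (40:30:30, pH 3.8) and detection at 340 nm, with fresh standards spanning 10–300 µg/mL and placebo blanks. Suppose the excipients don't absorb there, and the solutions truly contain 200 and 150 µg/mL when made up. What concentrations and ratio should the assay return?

The assay should return about 200 and 150 µg/mL, a ratio of about 1.33. Both concentrations lie within the calibration range, dissolution is complete, and the excipients contribute nothing at 340 nm, so peak area should track drug content directly.

The wait before injection could undo this if alectinib broke down in methanol, because the samples would have aged while the standards were fresh. That would require a loss of several percent within a day at room temperature, and the structure offers no easy route to it. Alectinib has a robust fused ring system with a diaryl ketone, an aromatic nitrile and tertiary amines. It has no ester or similarly labile group for methanol to attack, and capped vials under ordinary bench conditions are far milder than the heat, strong acid, base or oxidant used to force degradation.

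Even a small loss would barely affect the comparison. Both formulations sit in the same solvent, and random injection order keeps either from being systematically older. If both lost an illustrative 1%, they would read 198 and 148.5 µg/mL, with exactly the same ratio.

The straightforward expectation therefore holds. Allowing roughly 1–2% for ordinary preparation and injection scatter, you should find means near 200 and 150 µg/mL, with the second formulation containing about 75% as much drug per unit mass as the first.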